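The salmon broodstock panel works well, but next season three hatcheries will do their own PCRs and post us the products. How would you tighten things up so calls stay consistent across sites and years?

I'd supply the reagents and controls yourself, standardise what happens after cycling, and keep all electrophoresis and scoring in your lab. Send each hatchery aliquots from the same primer and master mix lots, with one extraction method, DNA input and cycling program, including ramp rates and final extension. Keep your current dyes, primer tails and polymerase, since changes can shift apparent sizes.

Transit is the easiest variable to overlook. Taq survives PCR and can add a second untemplated base in the fridge or post, producing split peaks, or clean peaks one base too long, that look like site differences. Have sites freeze plates promptly and send them overnight on dry ice, well sealed and wrapped in foil, early in the week. For ordinary post, supply EDTA to add to about 10 mM straight after cycling, and check that your dilution still gives good injections. Record PCR, dispatch and run dates.

Every plate should carry an extraction blank, a water control and the same two or three reference fish, amplified on site. Vary the blank positions to expose swapped or rotated plates. Run your own fresh amplification of those fish alongside: a shift in both points to the analyzer, while a shift in theirs alone points to PCR or shipping.

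Across years, keep the size standard, polymer and analysis settings fixed, and anchor named allele bins to a pooled allelic ladder kept in frozen aliquots. Bank plenty of reference DNA and overlap old and new reagent lots. Retype about 5% of fish blind from fin clips, tracking errors by site and locus, and use known pedigrees to spot dropout.

Before spawning, have each hatchery type the same 24 to 48 fish blind and ship them by the real route, including a deliberately delayed set. Compare its sizes with fresh product, since only some primers and master mixes are prone to the extra base. Aim for at least 99% genotype agreement, and agree minimum peak heights and repeat rules in advance. If a site struggles, have it post fin clips in ethanol instead. Everyone should keep a spare clip from each fish anyway.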